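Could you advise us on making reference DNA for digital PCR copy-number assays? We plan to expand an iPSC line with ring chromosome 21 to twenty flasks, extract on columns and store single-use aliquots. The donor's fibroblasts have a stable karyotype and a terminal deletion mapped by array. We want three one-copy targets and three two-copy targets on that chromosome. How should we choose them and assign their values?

Your standard will be many cell divisions removed from the material that was mapped, and rings are not always inherited intact. They can lose or duplicate pieces, or be lost altogether, probably because sister chromatid exchange produces tangled or double-centromere rings that separate badly.

A supposed two-copy target could therefore be down to one, while a one-copy target could return to two if the normal homologue is duplicated. Mixed cultures give values in between, and you might reject an accurate assay for reporting them.

Assign the values from the final harvest itself. Stable fibroblasts don't guarantee stable iPSCs, and seeing a ring in every spread wouldn't tell you what it contains. Expand from an early passage, pool the DNA, and run some on a copy-number array with SNP probes. Convert each segment's log2 ratio L to copies with C = 2 × 2^L, calibrating noise and compression on regions of known dosage. Only then choose targets, in segments that fit one or two within noise. Repeat the array for every new lot.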